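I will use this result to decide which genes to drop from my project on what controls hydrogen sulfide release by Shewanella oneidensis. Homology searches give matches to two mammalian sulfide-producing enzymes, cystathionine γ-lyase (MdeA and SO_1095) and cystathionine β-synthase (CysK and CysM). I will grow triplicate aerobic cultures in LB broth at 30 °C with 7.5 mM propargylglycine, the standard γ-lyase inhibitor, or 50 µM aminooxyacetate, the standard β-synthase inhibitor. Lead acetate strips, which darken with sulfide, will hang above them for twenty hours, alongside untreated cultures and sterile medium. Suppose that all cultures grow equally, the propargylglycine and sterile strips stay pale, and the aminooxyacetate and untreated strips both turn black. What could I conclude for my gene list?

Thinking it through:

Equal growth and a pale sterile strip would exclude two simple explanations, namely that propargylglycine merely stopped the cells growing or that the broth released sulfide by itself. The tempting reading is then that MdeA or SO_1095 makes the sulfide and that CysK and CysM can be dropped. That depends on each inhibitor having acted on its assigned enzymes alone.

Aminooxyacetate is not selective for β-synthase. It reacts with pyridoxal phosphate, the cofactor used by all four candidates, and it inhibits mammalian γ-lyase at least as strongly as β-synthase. The bacterial enzymes may differ in sensitivity, however, and the direction of any effect depends on what they actually do. Does resemblance to a mammalian producer mean that CysK and CysM produce sulfide? Their names identify them as cysteine synthases, which combine O-acetylserine with sulfide and therefore consume it. Release is production minus consumption, so inhibiting them while a γ-lyase keeps working would raise it.

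The strips could not show that. The untreated one is already black, and a culture releasing much more would look identical. Matching strips thus cannot establish that aminooxyacetate had no effect, and a sulfide sink belongs in a project on what controls release. The pale propargylglycine strip favours MdeA or SO_1095 as the source, without separating them or excluding other targets.

Keep all four genes, treating CysK in particular as a probable consumer. An increase with aminooxyacetate is plausible but unproven by these strips. Look for it with a methylene blue assay in its linear range, and test whether deleting cysK also raises release.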